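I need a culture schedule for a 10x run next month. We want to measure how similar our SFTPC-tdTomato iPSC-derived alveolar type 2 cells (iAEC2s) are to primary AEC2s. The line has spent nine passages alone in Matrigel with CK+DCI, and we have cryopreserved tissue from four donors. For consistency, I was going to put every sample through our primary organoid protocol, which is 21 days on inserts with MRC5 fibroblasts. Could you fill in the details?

Your iAEC2s have been feeder-free for nine passages and would meet fibroblasts just for this comparison. Primary cells need that support in CK+DCI, but in iAEC2s it lowers SFTPC and NKX2-1 within seven days and produces a KRT5-negative, KRT17-positive transitional subset. You would underestimate the resemblance. Three weeks is also too long, because iAEC2s reach confluence about three times sooner and gain KRT8 and KRT17 when left longer.

Keep them feeder-free and stagger the starts, adjusting these working dates to your growth rates.

1. On day 0, seed each 24-well insert with 5,000 sorted primary AEC2s and 50,000 MRC5 in 100 µL of 1:1 Matrigel and medium. Do not passage them.
2. On day 14, plate dissociated iAEC2s alone in Matrigel droplets at 400 cells/µL. As a format control, seed 10,000 alone per insert in 100 µL of the 1:1 mixture.
3. Feed CK+DCI every other day, with 500 µL beneath inserts.
4. On day 21, harvest everything at similar confluence. Also isolate uncultured AEC2s from the same donors, because culture itself lowers maturation and immune gene expression.
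5. Sort live cells, selecting EPCAM-positive cells from cocultures. Confirm that the iAEC2s remain tdTomato-positive, typically above 95%, but do not gate on the reporter, which would hide drift.
6. Look for SFTPC-low clusters high in KRT17, KRT8 and CLDN4. Calculate Pearson correlations between samples over about 3,000 variable genes. Score maturation within cell cycle phases, since it falls as proliferation rises and iAEC2s cycle much more.

Report that feeders and duration differ, so cell origin cannot be assumed to explain every difference. The fibroblast effect is established for only one iPSC line, one fibroblast line and one medium. You can check yours by measuring SFTPC and KRT17 after a week with and without MRC5.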